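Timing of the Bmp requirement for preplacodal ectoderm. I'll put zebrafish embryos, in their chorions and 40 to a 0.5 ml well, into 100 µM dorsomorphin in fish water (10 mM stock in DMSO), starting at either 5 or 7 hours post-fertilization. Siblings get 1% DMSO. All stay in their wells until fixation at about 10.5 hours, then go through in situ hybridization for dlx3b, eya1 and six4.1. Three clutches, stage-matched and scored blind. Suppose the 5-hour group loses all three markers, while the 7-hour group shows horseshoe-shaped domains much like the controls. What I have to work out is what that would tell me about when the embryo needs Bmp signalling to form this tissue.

Dorsomorphin inhibits the type I Bmp receptor kinases, stopping new phosphorylation of Smad1/5/8. It is small enough to cross the chorion, and existing phospho-Smad turns over quickly. Since the drug stays in the well, each treatment removes signalling from shortly after addition until fixation.

Could the 7-hour group look normal just because the drug acts too slowly? For signalling to continue until the markers appear, at around 9–10 hours, the lag would have to be two to three hours. At this high dose I would expect roughly tens of minutes, and the 5-hour group shows that the drug gets in and works under the same conditions. A lag of that size shifts both effective start times slightly later without changing their order. Both groups also share the same solvent, crowding and drug exposure through late gastrulation, so those conditions alone cannot explain the difference.

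The result would mean that preplacodal ectoderm needs Bmp signalling early, with the requirement still present at 5 hours, around the onset of gastrulation, and largely met by about 7 hours or shortly after. From mid-gastrulation onward, dlx3b, eya1 and six4.1 can come on in their normal horseshoe despite continued inhibition. These two time points don't tell me when the requirement begins. They do place its end before the markers appear, which fits Bmp making the ectoderm competent to form this tissue later.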